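A plant microscopist who sees faint antibody staining naturally assumes that there is little to stain. But the salty buffer that suits one family of cell-wall antibodies can make others perform poorly, probably by weakening their attachment. A perfectly common wall sugar can then appear to be rare.

Enzyme researchers can be caught out by DMSO, the solvent that delivers their inhibitors. One assay depends on a dye shining inside a barrel-shaped molecule. DMSO has little affinity for the barrel, but there is so much of it that the dye loses its place and the signal collapses. In each case, a routine ingredient matters because it is so plentiful.

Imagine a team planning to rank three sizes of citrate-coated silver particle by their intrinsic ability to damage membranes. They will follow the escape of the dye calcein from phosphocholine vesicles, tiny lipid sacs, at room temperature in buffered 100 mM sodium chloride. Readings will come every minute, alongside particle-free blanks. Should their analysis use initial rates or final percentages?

Both measures would come from a single concentrated medium, and arithmetic cannot extract the contribution of something that never varies. The sodium chloride is this team's staining buffer or solvent, and leakage is the signal it might distort. Those examples lose signal, but here there is reason to suspect a gain. Citrate-coated gold can make such vesicles leak in saline, while in low salt it binds and bends them with almost no escape. The explanation is unsettled, and silver needs its own test, but the ranking could describe a collaboration with salt.

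Subtracting the blank will not help, since salt without particles cannot display their combined effect. Before choosing a statistic, the team should test every size in both saline and sucrose, an uncharged substitute. The media should share buffer and pH and match the osmolarity measured for the vesicles' contents. Each time course should be corrected with its own medium's blank and scaled to complete release by detergent. Rates and endpoints can then be compared within each medium, with damage seen only in saline labelled salt-dependent.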